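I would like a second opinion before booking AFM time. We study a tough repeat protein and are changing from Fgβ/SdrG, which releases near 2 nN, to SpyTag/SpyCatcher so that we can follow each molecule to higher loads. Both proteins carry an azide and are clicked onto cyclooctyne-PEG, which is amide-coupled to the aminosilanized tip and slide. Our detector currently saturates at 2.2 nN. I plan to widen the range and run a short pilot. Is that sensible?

Detachment force is set by the weakest link in the tether at the moment it is pulled. That can make covalent pickup disappointing on fresh maleimide-thiol anchors, which seem to need the ring hydrolysis promoted by repeated reversible pulls to reach full strength. Your proteins are held through triazole and amide linkages at both ends. There is no succinimide ring to open, so the switch forfeits no such strengthening, and your plan is sensible.

1. Extend the measurable range comfortably beyond 2.2 nN, using a stiffer cantilever if necessary, and calibrate it as usual.
2. Run the pilot and check that no rupture peaks are clipped. Let those curves set the final range, since the remaining links, including the silane layer, have their own limits.
3. Analyze only curves with one tether and the correct unfolding pattern.
4. Compare the two handles at similar loading rates, using medians and upper percentiles.

If some repeats remain folded, quote the loads you actually achieved as the extent of the test. Your surface preparation can stay as it is.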